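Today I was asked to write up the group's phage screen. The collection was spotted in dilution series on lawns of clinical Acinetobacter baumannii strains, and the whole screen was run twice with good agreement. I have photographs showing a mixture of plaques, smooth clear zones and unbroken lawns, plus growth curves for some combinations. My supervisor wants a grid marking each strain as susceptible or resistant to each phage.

The smooth zones and unbroken lawns have something in common: neither tells me whether new phage was made. In this species, either can come from a pair that replicates in broth. Agreement between runs is little comfort, since both used agar, and a phage can multiply without bending a growth curve.

So I need to measure progeny for those pairs. First I will search the photographs for a strain on which each phage gives countable plaques. Without that indicator, an empty titration would mean nothing.

Then I will seed triplicate LB cultures of each doubtful strain with roughly 10^4 PFU/ml and shake them at 37°C for three days, diluting 1:100 into fresh medium daily. Each day's filtrate goes on the indicator, alongside filtrates from phage alone, bacteria alone and phage with a known host.

After k transfers, leftover input is at most the starting titre divided by 100^k, so about 1 PFU/ml at the end. Plentiful plaques then, with clean controls, mean replication. Loss of a phage that thrives on its known host means no infection detected. My grid will show both assays separately.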